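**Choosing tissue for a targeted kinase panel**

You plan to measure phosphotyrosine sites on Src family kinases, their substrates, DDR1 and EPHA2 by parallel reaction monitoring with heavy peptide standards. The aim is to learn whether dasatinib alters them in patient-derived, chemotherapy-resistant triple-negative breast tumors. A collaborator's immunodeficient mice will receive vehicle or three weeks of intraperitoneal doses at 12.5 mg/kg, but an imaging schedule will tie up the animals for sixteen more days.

**Likely misstep:** The customary response is to decline the tissue and treat new mice, on the grounds that dasatinib clears quickly. This discards tumors that can answer the question. After that regimen, these xenografts keep reduced phosphorylation of the protein groups on your panel for one to three weeks, and a targeted assay reads the same sites as a discovery run.

**Solution:** Request three to five flash-frozen tumors from each arm of each model, along with sizes and dosing dates. Spike the heavy standards into equal amounts of digest, enrich for phosphotyrosine, and obtain each site's light-to-heavy ratio. Divide by the mean vehicle ratio for that model and take log2. Compare the arms with Benjamini–Hochberg correction, looking for sites that drop together.

**Interpretation:** Consider protein abundance, cell composition and tumor size before attributing a drop to inhibition that is still under way. Judge efficacy from the growth records, since phosphorylation is also lower in tumors that regrow during treatment.

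**Action:** Reserve the post-imaging tumors and their controls, and run the panel on them first.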